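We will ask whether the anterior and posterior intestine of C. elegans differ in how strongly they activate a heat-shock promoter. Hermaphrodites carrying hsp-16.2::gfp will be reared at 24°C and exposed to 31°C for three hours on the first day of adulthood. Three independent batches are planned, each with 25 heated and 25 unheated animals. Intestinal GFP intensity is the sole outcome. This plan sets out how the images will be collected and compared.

Rearing temperature matters with this shock when the outcome is large stress granules in the gonad core. Growth at 24°C nearly eliminates those, so that assay requires 20°C from hatching. Our only outcome is somatic hsp-16.2 induction, which is about as strong after growth at 24°C as at 20°C. The ordinary intensity analysis therefore applies.

1. Synchronize each batch, and assign plates of one-day-old adults at random to the heated or unheated group.

2. Seal the seeded plates and immerse the heated group at 31°C for three hours. Keep the unheated group, also sealed, at 24°C.

3. Allow a fixed recovery interval for GFP to accumulate and mature, and use that interval for every batch.

4. Image all animals with the same objective, illumination and exposure, chosen so that the brightest intestines do not saturate the camera.

5. Code the filenames. Exclude only animals that are damaged or out of focus, and do so before decoding.

6. Outline the first and last quarters of each intestine. Record the mean intensity of each region and subtract the nearby background.

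7. Within each batch, calculate induction for each region as the heated mean minus the unheated mean. This also removes regional differences in baseline gut autofluorescence.

8. Subtract posterior induction from anterior induction to obtain one contrast per batch. Report all three contrasts, their mean and its 95% confidence interval, treating the batch as the unit of replication.

The conclusions will concern promoter activity in the intestine. They require no additional cohort at 20°C, and we will rear all animals at 24°C as proposed.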